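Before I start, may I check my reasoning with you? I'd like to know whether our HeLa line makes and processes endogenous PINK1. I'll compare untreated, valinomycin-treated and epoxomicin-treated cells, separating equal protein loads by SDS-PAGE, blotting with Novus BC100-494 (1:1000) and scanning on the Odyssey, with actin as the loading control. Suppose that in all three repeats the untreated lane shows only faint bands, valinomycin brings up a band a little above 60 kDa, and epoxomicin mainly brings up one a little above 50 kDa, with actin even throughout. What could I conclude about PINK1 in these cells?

Let's start with what PINK1 should do. It is made as a protein of about 63 kDa, imported into polarised mitochondria and cut by PARL to about 52 kDa. That fragment returns to the cytosol and is rapidly destroyed by the proteasome, so faint bands in untreated cells are expected even with steady synthesis.

Valinomycin collapses the membrane potential, which stops import and cleavage, so the full-length form should accumulate. That fits your band just above 60 kDa. Epoxomicin leaves import and cleavage running but blocks disposal, so the cleaved form should accumulate. That fits your band just above 50 kDa.

Could the antibody be seeing something else? That would be a fair worry for one band identified by size alone. Here, though, unrelated proteins would have to match both PINK1 sizes, and each would have to respond to just the right drug, in all three repeats. That is very unlikely, and even actin argues against a loading difference. HeLa cells have little or no Parkin, but Parkin acts downstream and isn't needed for these steps.

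So you could conclude that your line makes endogenous PINK1 and processes it in the expected way: it is normally cleaved and kept scarce by the proteasome, and the full-length form is stabilised when mitochondria are depolarised.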